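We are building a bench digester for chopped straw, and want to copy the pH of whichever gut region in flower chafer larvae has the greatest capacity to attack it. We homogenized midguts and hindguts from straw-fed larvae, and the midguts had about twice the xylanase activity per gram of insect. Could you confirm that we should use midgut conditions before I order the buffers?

Compare the gut contents alone before deciding. Most midgut xylanase can sit in the tissue, probably out of the straw's reach, which could more than explain a twofold lead. Slit fresh segments and the peritrophic membrane in cold buffer at each region's pH, and rinse out all fluid and straw without scraping. Homogenize and assay contents and walls separately, including detergent extracts of the pellets. Copy the region whose contents have more total activity per gram of larva. Species differ and evidence is slim, so the midgut may still win.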